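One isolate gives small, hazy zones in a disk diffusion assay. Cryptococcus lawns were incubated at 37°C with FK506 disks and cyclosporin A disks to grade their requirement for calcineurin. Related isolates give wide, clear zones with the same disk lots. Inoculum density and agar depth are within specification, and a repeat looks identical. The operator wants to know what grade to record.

Both zones depend on drug action inside this particular isolate, which the control lawns cannot verify. Poor entry, efflux, or scarce binding partners could limit both compounds, even though one uses FKBP12 and the other cyclophilin A. Record "weak drug response, requirement probably greater," and resolve it genetically.

1. Obtain two independent calcineurin deletion mutants of this isolate and of a wide-zone relative, preferably with native-locus complements.
2. Plate mutants and parents as lawns and fivefold dilutions at 24°C and 37°C for 48 hours. Grade the requirement from untreated dilutions, allowing for defects at 24°C.
3. Compare the untreated mutant lawn with parental growth beside the disks. Expect the mutant to be sparser, which suggests incomplete inhibition. Zones on a mutant lawn suggest other targets.
4. Confirm the grade in triplicate shaken broth cultures at both temperatures for up to 96 hours. Residual mutant growth on agar can also make the grade too low, since that advantage may be absent in broth.

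Supporting evidence is limited, and no factor converts zone diameter into dependence. Check each such isolate directly.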